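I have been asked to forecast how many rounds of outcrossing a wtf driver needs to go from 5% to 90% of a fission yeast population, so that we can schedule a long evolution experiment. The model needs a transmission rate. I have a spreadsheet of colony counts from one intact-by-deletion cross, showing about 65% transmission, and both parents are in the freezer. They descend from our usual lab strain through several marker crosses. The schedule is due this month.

My whole forecast rests on that 65%, so I need to know whether it describes the driver alone. During those marker crosses, gene conversion could have given a paralog enough driver sequence to neutralize its poison. A strong driver with a segregating suppressor would then look like a weak driver, and my schedule would be wrong. The laboratory evidence for this is thin and its frequency unknown, so I will examine the parents themselves.

First, I will rank the other wtf genes by protein similarity to the poison. Antidote-only paralogs, which lack the short poison transcript or its start codon near exon 2, get priority, even when the match is imperfect.

Second, and most important, I will thaw both actual parents, amplify the target locus and each candidate from unique flanking DNA, and Sanger-sequence the whole genes. Band sizes miss substitutions, and short reads can land on the wrong paralog. A long candidate list would justify long-read genome sequencing.

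Third, I will align every allele to its reference, the other parent's allele and the driver, looking for copied tracts, particularly in the last exon. I will also compare C-terminal residues and repeats, since one seven-residue repeat can decide suppression.

Fourth, I will deal with any suspect by choosing a verified stock or deleting it in both parents, then crossing with and without it.

Fifth, I will check the arithmetic. The suppressor-free transmission gives the killed fraction, k = 2 − 1/T. A fully effective suppressor predicts T = 1/[2 − k(1 − p)], where p is the fraction of driver-free spores inheriting it. That is the recombination fraction r if only the driver parent carries it, 1 − r if only the deletion parent does, and 1 if both do. I will estimate r from driver-bearing spores, because killing distorts the rest.

Only then will I run the forecast, using verified founders. This screen cannot exclude unrelated suppressors, and I will say so.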